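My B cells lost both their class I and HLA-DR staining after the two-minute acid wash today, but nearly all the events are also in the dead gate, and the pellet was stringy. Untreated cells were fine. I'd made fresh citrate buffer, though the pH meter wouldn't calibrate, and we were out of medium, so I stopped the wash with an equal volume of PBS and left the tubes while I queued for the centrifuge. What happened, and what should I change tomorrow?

You almost certainly killed them with uncontrolled acid exposure. An equal volume of PBS cannot neutralise citrate buffer, so the wash continued while you queued, and the unverified pH or any warming may have made it worse. The strings were DNA from lysed cells. HLA-DR normally survives a brief acid wash, so today's staining isn't evidence of successful stripping.

For tomorrow:

1. Remake the buffer (0.131 M citric acid, 0.066 M disodium phosphate, 1% BSA) and adjust it to pH 3.1 to 3.3 using a borrowed meter or narrow-range strips.
2. Get complete medium and add 25 mM HEPES. Test your quench without cells, confirming that it reaches about pH 7.
3. Secure the centrifuge first. Resuspend a few million cells in 0.5 ml of ice-cold buffer, comparing 60 and 120 seconds.
4. Immediately add at least 14 ml of cold medium, spin at 300 g for five minutes and wash twice. If it stays yellow, add more before spinning.
5. Stain with a viability dye, W6/32 and anti-DR alongside untreated cells.

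Expect good viability, much lower class I and largely unchanged DR. If they still die, check the buffer's osmolarity and try 30 seconds at pH 3.3. If you also want to clear class II epitopes, 20 minutes on ice at a verified pH 3.1 can do that in lymphoblastoid lines without killing them. Check that your cells survive it, and judge stripping by T cell recognition, since DR staining may not track epitope loss.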